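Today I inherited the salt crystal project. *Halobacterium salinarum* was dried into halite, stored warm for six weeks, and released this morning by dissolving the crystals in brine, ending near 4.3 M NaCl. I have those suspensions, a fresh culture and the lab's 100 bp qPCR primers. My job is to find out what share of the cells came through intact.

I should combine EDTA spheroplasting with a 580 bp target, because propidium monoazide (PMA) alone masks dead cells poorly in brine. I'll use 2 M NaCl, 25 mM KCl and 15% sucrose to preserve live cells, add 5 mM EDTA for 10 minutes to disperse the S-layer, then incubate with 50 µM PMA and illuminate.

I need both changes to push dead DNA back over 10 cycles. Our primers would manage about three, and skipping EDTA about six. With evidence from just one strain, I'll verify that killed controls shift and live ones don't.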